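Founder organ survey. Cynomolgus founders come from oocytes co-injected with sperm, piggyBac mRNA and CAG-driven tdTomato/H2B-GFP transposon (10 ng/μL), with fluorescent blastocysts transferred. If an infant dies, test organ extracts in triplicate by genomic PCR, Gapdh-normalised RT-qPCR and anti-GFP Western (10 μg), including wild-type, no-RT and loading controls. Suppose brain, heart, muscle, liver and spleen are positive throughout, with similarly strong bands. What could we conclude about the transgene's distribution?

The obvious reading is that the transgene is present, transcribed and translated in all five organs. The wild-type controls address nonspecific signal, and the no-RT controls exclude genomic DNA as the source of the RNA result.

Every organ also contains blood and resident immune cells, so could a transgenic blood lineage alone explain this? If so, the leukocyte-rich spleen should give a much stronger band than brain, heart or muscle, where immune cells supply roughly a few percent of the protein at most. To match spleen at 10 μg per lane, those few cells would need to carry tens of times more GFP each. Similarly strong bands, at an unsaturated exposure, do not fit that explanation. Delivery at fertilisation and a broadly active CAG promoter also give no reason to expect restriction to blood.

The straightforward reading therefore holds. This founder carries and expresses the transgene widely, in organs representing all three germ layers. That conclusion is at organ level, and sections scored for nuclear GFP would give the proportion of expressing cells.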